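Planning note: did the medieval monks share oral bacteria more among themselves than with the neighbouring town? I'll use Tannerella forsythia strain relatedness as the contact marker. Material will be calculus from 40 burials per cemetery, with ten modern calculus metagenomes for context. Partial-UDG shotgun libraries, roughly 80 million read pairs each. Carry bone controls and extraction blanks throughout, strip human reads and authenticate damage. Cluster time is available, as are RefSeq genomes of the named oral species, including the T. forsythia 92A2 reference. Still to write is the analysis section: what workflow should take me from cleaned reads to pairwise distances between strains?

A fragment leaving a calculus library is perhaps fifty bases long and carries no species label. If it came from the burial soil, bone controls help expose it, and if it came from the laboratory, the blanks do. Its remaining deamination sits mainly at the ends after partial UDG treatment, so trimming two bases from each deals with most of that.

Suppose, however, that it came from another Tannerella in the same mouth. It is authentically ancient, properly damaged and absent from the controls. Offered only 92A2, it may align to a conserved gene, where its differences become apparent SNPs. Adding named RefSeq species helps only if its source is represented, and oral communities include unnamed, uncultured relatives. Where these outnumber T. forsythia, their alleles can win the consensus. Two monks could then look closely related because they carried the same abundant relative, perhaps through a shared diet, which would mimic the contact signal. Deeper sequencing would reinforce that error.

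The fragment therefore needs somewhere better to go. Assemble the ancient and modern metagenomes, and combine their Tannerella bins with public genomes of unnamed oral relatives and the RefSeq set. Dereplicate at species level, keeping 92A2 as the sole T. forsythia representative. Map merged reads competitively, retain those with mapping quality of at least 30, deduplicate, trim, and mask repeats, mobile elements and rRNA genes. Call bases at fivefold depth or more with 90% agreement.

Even correctly placed fragments may come from several strains accumulated over a lifetime, so inspect each sample's allele balance. If mixed sites cluster in particular genes, mask those genes. If they run throughout the genome with no dominant strain, exclude that sample from consensus comparisons.

For the remaining samples, mask recombinant tracts and calculate differences per jointly callable core site. Compare monk–monk distances with monk–town and town–town distances, permuting individuals within burial periods. Write the section around this expanded competitive mapping, interpreting closer strains as consistent with greater sharing.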